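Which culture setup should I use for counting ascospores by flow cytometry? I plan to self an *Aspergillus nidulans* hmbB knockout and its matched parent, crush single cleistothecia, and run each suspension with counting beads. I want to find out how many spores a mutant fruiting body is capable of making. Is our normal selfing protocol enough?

Use 40–45 mL of complete medium per 9 cm dish for both strains, and incubate unsealed, lids on, in darkness at 37 °C. Taped or ordinary unsealed plates give this knockout only barren or small, spore-poor cleistothecia, so any counter can underestimate its capacity tenfold or more, even when the parent looks fine. On deep agar, a few reach normal size along free colony edges. Their spores remain mostly nonviable, so cytometer counts will not measure fertility. Pick those large perimeter cleistothecia and run them separately from the miniatures.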